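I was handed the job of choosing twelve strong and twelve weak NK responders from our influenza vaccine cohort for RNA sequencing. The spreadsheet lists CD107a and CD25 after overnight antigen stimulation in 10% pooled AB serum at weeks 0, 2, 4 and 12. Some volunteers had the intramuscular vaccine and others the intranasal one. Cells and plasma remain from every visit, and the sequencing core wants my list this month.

If I rank these changes, I may be ranking mostly noise. The pool's influenza IgG lifts both markers at baseline, and neither moves much while serum stays constant. CD25 won't reveal T cell help either, as it relies on IgG and type I interferon but not measurably on IL-2. For sequencing I want a cellular change, so I need IFN-γ.

1. I'll batch-test one AB lot, run a portion over protein G Sepharose and sterile-filter it. Antigen-specific ELISA should show about 95–98% depletion. Each portion goes into medium at 10%.
2. I'll thaw each person's visits together and rest them for 4–6 hours without cytokines. Week 2 is essential, since enhancement fades by week 12.
3. I'll culture 200,000 cells per well for 18 hours in both media, with and without antigen. Anti-CD107a goes in immediately, and monensin and brefeldin A at 15 hours.
4. If my pilot is weak, I'll add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.
5. After subtracting matched controls, I'll take intact minus depleted as IgG's contribution. Week 2 minus week 0 IFN-γ, within one medium, becomes my ranking score. Perhaps only half will rise.
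6. I'll stratify by cytomegalovirus status and CD57, or my weak group could simply collect seropositive people. Their enhancement shows with 5 ng/ml IL-12 plus 50 ng/ml IL-18, so I'll include that condition.
7. I'll score antibody effects separately for each vaccine, measuring CD107a on baseline cells in paired week 0 and week 2 plasma after six hours with split antigen. Only intramuscular recipients are likely to gain. Then I'll try week 4 plasma, whole inactivated virus or 18 hours.

Results elsewhere are mixed, including reduced CD107a with later plasma, and the cellular evidence is limited to naturally exposed adults given unadjuvanted vaccines. Before sending names, I'll check the plasma effect's direction, that depletion lowers CD107a and CD25 but spares IFN-γ, and that anti-IL-2 reduces IFN-γ against its isotype control.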